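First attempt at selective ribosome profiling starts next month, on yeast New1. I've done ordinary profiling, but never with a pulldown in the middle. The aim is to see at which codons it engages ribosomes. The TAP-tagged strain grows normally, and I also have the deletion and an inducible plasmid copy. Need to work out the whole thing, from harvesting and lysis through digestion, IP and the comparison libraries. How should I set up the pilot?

I'd use the TAP strain, sequencing total and IP footprints from the same digest in duplicate, with an untagged mock. Save the deletion for validation and skip overexpression, which could distort binding.

Filter a litre at OD 0.6, freeze immediately and cryomill in 20 mM HEPES, 100 mM KCl, 10 mM magnesium, 0.1% NP-40 and 100 µg/ml cycloheximide. Titrate RNase I around your usual dose, pellet through sucrose and reserve 10% as total. Bind the rest to IgG beads for an hour cold, wash, and elute with TEV. Select 18 to 35 nt fragments and calculate IP over total per codon.

Before making libraries, blot every fraction, because losing New1 is the main risk. If it dissociates, try lower salt, ATP depletion or AMP-PNP, then mild crosslinking.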